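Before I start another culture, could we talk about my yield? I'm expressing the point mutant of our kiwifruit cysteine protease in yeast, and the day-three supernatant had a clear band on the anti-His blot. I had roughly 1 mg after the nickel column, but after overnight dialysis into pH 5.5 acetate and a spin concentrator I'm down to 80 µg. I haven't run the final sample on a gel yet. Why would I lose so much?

I suspect the overnight step at pH 5.5, but run that gel before starting another culture. Load equal fractions of eluate, final sample, flow-through and any pellet, adding E-64 before sample buffer. Use Coomassie, since the His tag can be clipped.

1. Protein in a pellet means precipitation. Actinidin is acidic, so your construct may be poorly soluble at pH 5.5, especially in low salt. Use pH 7 to 7.5 with 150 to 300 mM NaCl.
2. Fragments suggest self-digestion, since acid promotes proenzyme activation. Keep it neutral and cold with 1 mM MMTS, which DTT reverses before assay. If your mutant is catalytically dead, suspect yeast proteases and add pepstatin and PMSF.
3. A weak eluate band means you never had 1 mg. Imidazole and medium pigments inflate A280, so recheck by Bradford.
4. Protein in the flow-through means a leak or too large a cutoff, while protein missing everywhere suggests adsorption or complete digestion. Use a 10 kDa low-binding concentrator, and rinse the old membrane with neutral buffer if you still have it.

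Next time, I'd replace dialysis with a desalting column into cold 20 mM HEPES at pH 7.5 with 200 mM NaCl, saving a sample at every step. Test pH 5.5 overnight on a small aliquot before committing the batch.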